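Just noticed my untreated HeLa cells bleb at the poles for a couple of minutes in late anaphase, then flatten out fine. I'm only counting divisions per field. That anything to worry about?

No, that's normal. HeLa cells commonly bleb at the poles in late anaphase and during cytokinesis. As the cell elongates and the furrow contracts, pressure pushes the membrane out where the polar cortex has loosened, and the blebs then retract. A couple of minutes of this followed by two daughters flattening out is a healthy division, so count those cells as usual and leave your culture and imaging conditions as they are.

Dying cells look quite different. They bleb all over for much longer, shrink or fragment, and never spread again.

For the count itself, score each division once at the same landmark, such as the first frame with two distinct daughters. If your fields differ in density, divide by the starting number of cells so that they are comparable.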